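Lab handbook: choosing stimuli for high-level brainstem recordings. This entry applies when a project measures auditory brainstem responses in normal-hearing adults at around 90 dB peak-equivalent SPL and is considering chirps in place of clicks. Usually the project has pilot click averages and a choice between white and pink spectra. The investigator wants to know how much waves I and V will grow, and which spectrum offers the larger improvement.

1. Start by expecting more benefit from white, even for wave V. Chirps realign cochlear regions but also shrink basal responses, probably by staggering on-frequency drive and the low-frequency drive that spreads to the base. Pink increases this loss from a few percent to as much as a third, while apical gain stays around two-fifths. Wave I relies more on the base and may gain nothing with pink.

2. Match each click and chirp in magnitude spectrum and energy, so that only timing differs. The standard chirp compensates 4.54 × f^(−0.436) ms, with f in kHz.

3. Record both stimuli at the project's level, in quiet and in spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. Never omit the masked chirps, because time-shifted click responses keep their size and cannot reveal the loss.

4. Subtract successive responses to isolate bands. The 0.5 kHz masked response itself supplies the lowest band.

5. Align click and chirp waveforms within each band, so that latency differences do not masquerade as amplitude differences. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusting to your latencies.

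6. Calculate 100 × (chirp − click)/click per band, and bootstrap over participants for uncertainty. Pure synchronization cannot give negative values, so these signal a competing effect. Confirm that the pattern explains the broadband result.

7. Before retuning for wave I, test whether the I–V interval falls steadily with band frequency and whether summing bands on average wave-I latencies beats using wave-V latencies. Otherwise, retuning has little basis. Do not expect sex-specific alignment to help. Validate gains from individual alignment on held-out trials, because noise can line up too.

8. Report your own values, because the sizes above rest on thin evidence and the mechanism is inferred. The ordering may change near threshold or with hearing loss.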